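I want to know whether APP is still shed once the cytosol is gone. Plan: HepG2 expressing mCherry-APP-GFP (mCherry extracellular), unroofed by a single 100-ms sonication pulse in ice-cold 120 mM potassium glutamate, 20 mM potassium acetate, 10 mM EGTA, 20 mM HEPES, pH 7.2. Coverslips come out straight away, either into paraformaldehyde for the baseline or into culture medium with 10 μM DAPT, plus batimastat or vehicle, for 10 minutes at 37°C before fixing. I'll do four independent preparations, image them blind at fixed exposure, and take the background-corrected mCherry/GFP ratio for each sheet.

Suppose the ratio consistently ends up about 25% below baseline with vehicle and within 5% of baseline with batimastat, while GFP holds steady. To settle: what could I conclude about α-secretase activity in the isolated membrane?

Let's line up what each coverslip experiences. The baseline goes straight into fixative, while the others also get warmth, medium, DAPT and ten minutes in which to lose material. Any of those could shift mCherry relative to GFP, so we can't assume they cancel against baseline. They should cancel between vehicle and batimastat, though. Nonspecific loss would need to approach 25% to explain the result, and the batimastat arm limits it to about 5%. Steady GFP tells us the denominator isn't responsible.

Could EGTA strip the protease's zinc? It does bind zinc, but exposure is brief and cold, and we then move into medium without chelator. Both arms share that history. Any lasting inhibition would make us underestimate cleavage, and it couldn't create a batimastat-sensitive loss.

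So we can conclude that APP is still shed from isolated membranes by a batimastat-sensitive metalloprotease, as expected for α-secretase, without a continuing need for bulk cytosol. Roughly 20 to 25% of the starting ectodomain signal is lost this way in ten minutes. Batimastat is broad-spectrum, so naming ADAM10 would take a selective inhibitor or knockdown, and we shouldn't assume intact cells shed at the same rate.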